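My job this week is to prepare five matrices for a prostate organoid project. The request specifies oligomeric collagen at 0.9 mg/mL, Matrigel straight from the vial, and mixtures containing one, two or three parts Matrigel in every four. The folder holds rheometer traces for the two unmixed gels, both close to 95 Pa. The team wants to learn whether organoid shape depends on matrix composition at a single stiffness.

The 0.9 mg/mL describes the collagen before mixing. My blends will hold only 0.68, 0.45 and 0.23 mg/mL, and the Matrigel gets diluted too. Since stiffness falls steeply with concentration and sparse fibrils connect poorly, I expect G′ to survive at 25% Matrigel but slip under both pure gels at 50% and 75%.

For a rough, unvalidated baseline, I will use 95(1−f)² + 95f², where f is the Matrigel fraction. That gives about 48 Pa halfway.

The pattern has had little testing across materials, so I need my own numbers. Using one lot, I will set each blend in triplicate on the rheometer for 30 minutes at 37 °C and record G′ at 1 Hz and 1% strain. I will also compare fibrils with buffer-diluted collagen by confocal reflection.

If the middle gels soften, organoid shape there cannot be assigned to composition alone. I would then propose holding final collagen constant with a stronger stock, and measuring afresh in case those gels stiffen.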